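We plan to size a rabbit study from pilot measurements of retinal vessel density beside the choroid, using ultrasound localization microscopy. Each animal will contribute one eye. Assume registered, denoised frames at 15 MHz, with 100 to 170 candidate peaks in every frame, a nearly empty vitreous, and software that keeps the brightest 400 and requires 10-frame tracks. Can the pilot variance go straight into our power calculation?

People often worry about treating paired eyes as independent, but you have only one per rabbit. I did pause over the brightness limit, because a fixed admission rule tends to exclude the weakest real cases as a group. In noisy eye recordings, a cap can remove the entire retina, probably because clutter and noise use up places that dim bubbles need.

For that to happen, though, frames must reach the limit. Yours offer at most 170 candidates for 400 places, and that counts all peaks, rather than just expected bubbles. The cap discards nothing.

Go ahead with the usual calculation, using the between-animal variance and the smallest density difference that you care about.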